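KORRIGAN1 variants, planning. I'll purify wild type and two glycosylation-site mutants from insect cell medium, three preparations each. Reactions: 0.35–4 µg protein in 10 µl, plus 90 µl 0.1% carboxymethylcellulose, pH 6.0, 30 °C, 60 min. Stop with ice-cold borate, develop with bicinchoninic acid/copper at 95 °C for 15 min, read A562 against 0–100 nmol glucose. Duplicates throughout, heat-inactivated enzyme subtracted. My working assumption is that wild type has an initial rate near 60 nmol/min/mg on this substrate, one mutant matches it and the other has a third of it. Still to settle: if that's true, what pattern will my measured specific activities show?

Your enzyme spends its hour at pH 6 and 30 °C, mild conditions for a plant cell wall protein, so I would expect it to stay active until the cold alkaline stop. At your assumed rate, wild type makes about 1.3 nmol of reducing ends at 0.35 µg and 14 nmol at 4 µg. The slow mutant makes about 0.4 to 4.8 nmol.

Could the enzyme run short of places to cut? It starts among 90 µg of polymer, roughly 400 nmol of sugar residues, so it cuts under 4% of the bonds at most. Carboxymethyl groups block many sites, however, leaving perhaps a few tens of nanomoles usable, depending on the substitution of your material. Erasing a threefold difference would require the pool to be only a few nanomoles. With a rough pool of 20–50 nmol and first-order depletion, wild type at 4 µg would read about 43–52 nmol/min/mg and the slow mutant about 18–19. That is modest compression, and it largely disappears at lower loads.

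During colour development, the enzyme unfolds and reduces copper itself. This background can be substantial, but an equal amount of heat-inactivated protein contributes essentially the same colour, so it subtracts out. Your products sit well below the top standard, and the practical weakness is noise in the smallest signals. Include several standards between 0 and 15 nmol.

You should therefore see the pattern you assumed: wild type and one mutant together near 60 nmol/min/mg, and the other near 20, giving roughly 1:1:0.33. The two faster proteins may sag somewhat at the highest loads, and the slow mutant will scatter most at the lowest, but the ranking should hold. I would take the reported values from around 1–2 µg, where product should still be nearly proportional to protein.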